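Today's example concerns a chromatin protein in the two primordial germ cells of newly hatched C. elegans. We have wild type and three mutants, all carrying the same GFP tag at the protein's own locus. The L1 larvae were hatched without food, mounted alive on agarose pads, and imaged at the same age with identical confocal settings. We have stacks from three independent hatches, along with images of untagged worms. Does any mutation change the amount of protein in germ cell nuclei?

Before comparing brightness, ask how the fluorescence got into the cell. When L1s are opened with SDS-DTT and pronase for antibody staining, brightness depends partly on access. Even strains with no reported cuticle defect can need very different digestions: 7 minutes for some, 15–30 for others, and occasionally 30 is insufficient. In that kind of experiment, you watch each tube and stop it when fragments and single cells begin to increase, because a shared time can make a resistant strain look depleted of protein.

Our larvae, however, were mounted alive, and their cells made the label themselves. No staining reagent had to cross the cuticle. Identical handling is right here, and we can proceed with the ordinary analysis.

First, code the files so that you cannot tell the genotypes while measuring. Check that the nuclei contain no saturated pixels.

Second, find each germ cell nucleus, outline it in its central slice, and record its mean GFP intensity. Use the same outlining rule throughout.

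Third, measure the corresponding region in the untagged worms and subtract that background. Keep autofluorescent gut granules out of all your outlines.

Fourth, average the two corrected values to obtain one number per worm, since two cells from one animal are not independent observations.

Fifth, average the worms of each strain within each hatch. Divide each mutant's mean by the wild-type mean from the same hatch.

Finally, plot all three replicates and report each fold change with its uncertainty, treating the hatch as the unit of replication. If a mutant is consistently dimmer, you can take the usual reading, which is that its germ cell nuclei have a lower level of the tagged protein.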